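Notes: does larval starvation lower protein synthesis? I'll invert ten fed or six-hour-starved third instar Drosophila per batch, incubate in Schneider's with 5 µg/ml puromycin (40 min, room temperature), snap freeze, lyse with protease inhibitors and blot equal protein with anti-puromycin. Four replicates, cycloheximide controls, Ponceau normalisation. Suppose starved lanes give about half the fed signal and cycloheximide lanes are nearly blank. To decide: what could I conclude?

Let's start with whether the label runs out. Puromycin at 5 µg/ml is about 10 µM, or 10 nmol if we assume a millilitre. Ten larvae contain very roughly 50 pmol of ribosomes. Even if each ribosome used one puromycin every two minutes, we would consume about 1 nmol in 40 minutes, so depletion is unlikely at that volume. Diffusion across 100 µm takes roughly a minute or a few, and inversion exposes the tissues in both groups. The nearly blank cycloheximide lanes tell us that the signal requires translation.

Now we put two clocks side by side: six hours of starvation and 40 minutes in Schneider's, which is rich in amino acids and sugar. We are refeeding the tissue while labelling it. TOR signalling and initiation can begin recovering within roughly 10 to 30 minutes, whereas restoring ribosome supply takes hours, and the medium does not directly replace the animal's insulin signal. Some recovery is therefore likely. However, that would narrow the gap, so it doesn't explain away a twofold deficit. Fed tissue slowing down outside the animal would narrow it too.

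Could starved tissue simply destroy the labelled peptides faster? These truncated products can turn over during the incubation, and inhibitors at lysis won't prevent that. But with a rough half-life of an hour, we retain about 80% of the signal, and halving that would require a half-life near 12 minutes. A fivefold acceleration is a lot to ask, particularly in rich medium, while reduced translation is an expected response to starvation.

Provided the blot is in its linear range, we can conclude that six hours of starvation lowers protein synthesis, with about half as much puromycin incorporated per unit protein in this ex vivo assay. The reduction in the intact starving larva may be larger. Shortening the pulse to 10 or 15 minutes would show how much refeeding hides.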